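Dear colleague,

A second result strengthens the first only so far as it could have escaped the first one's errors.

Cell biologists time protein export by releasing a fluorescent cargo from a molecular hook. In long-starved cells it can arrive late although other methods show normal transport, possibly because unhooking is slow or that cargo is peculiar. Ten cargoes on that hook could not prove a general delay.

Virologists can stop herpes simplex from copying its genome by drugging its polymerase or by deleting it. Either prevents a rise in host transfer RNA, yet a different nonreplicating mutant still causes the rise. The first two possibly agree because both leave little viral RNA. In both fields, apparently different tests hang on one thread.

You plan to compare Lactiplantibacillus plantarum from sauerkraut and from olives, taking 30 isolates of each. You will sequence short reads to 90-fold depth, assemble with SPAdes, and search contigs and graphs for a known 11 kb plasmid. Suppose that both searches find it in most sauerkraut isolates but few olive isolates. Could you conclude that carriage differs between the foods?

Your two searches correspond to the drug and the deletion, and their common thread is graph simplification. If it removed the plasmid more often in olive isolates, you would mistake a computational difference for an ecological one.

With E. coli, SPAdes can lose a whole plasmid from contigs and graph despite sufficient reads, possibly because of unusual coverage. I can only suspect this in your species, but neither your depth nor success with the sauerkraut isolates excludes it.

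Your absences must therefore come from the reads. For negatives from both foods, map to the plasmid together with the isolate's assembly, setting thresholds with known carriers and noncarriers. Hidden carriers should show nearly complete coverage at carrier-like depth relative to the chromosome. Reassemble those with plasmidSPAdes, resolve borderline extracts by PCR, and compare the foods using the corrected counts.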